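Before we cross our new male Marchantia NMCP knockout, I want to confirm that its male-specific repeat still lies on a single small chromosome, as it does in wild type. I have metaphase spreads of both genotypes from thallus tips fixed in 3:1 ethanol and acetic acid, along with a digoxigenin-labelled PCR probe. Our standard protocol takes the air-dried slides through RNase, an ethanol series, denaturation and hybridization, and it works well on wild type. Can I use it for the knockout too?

Yes, use your standard protocol for both. An NMCP mutant can lose its FISH signal when nuclei are crosslinked with formaldehyde, even at a concentration that suits wild type. Your tissue was fixed in ethanol and acetic acid, and your slide treatment includes no formaldehyde, so that cause is absent and you have no need for a fixation series.

1. Under phase contrast, choose slides of each genotype with well-separated chromosomes and little overlying cytoplasm. Spread quality matters most here, because overlaps can make a signal appear to belong to the wrong chromosome.
2. Treat the slides with RNase, rinse them in 2× SSC, dehydrate them through your ethanol series and let them dry.
3. Apply the same probe mixture to both genotypes and denature at your established time and temperature. Include a slide without probe to reveal antibody background.
4. Hybridize overnight at 37 °C in a humid chamber, then wash all slides together at your normal stringency.
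5. Block, detect the probe with your anti-digoxigenin antibodies and counterstain with DAPI.
6. Check the wild-type slide first to confirm that the run worked, then image the knockout with the same settings.
7. Select complete metaphases by DAPI before viewing the probe channel. A haploid male should have nine chromosomes, comprising eight autosomes and the small sex chromosome. Record the chromosome count and which chromosomes carry signal, using several slides per genotype. Paired dots on sister chromatids count as one site.

If the knockout consistently shows the same labelled small chromosome as wild type, you can conclude that the repeat remains in place at this resolution and proceed with the cross. Flattened metaphases will not tell you where the locus sits in an interphase nucleus, but they suit the question you are asking.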